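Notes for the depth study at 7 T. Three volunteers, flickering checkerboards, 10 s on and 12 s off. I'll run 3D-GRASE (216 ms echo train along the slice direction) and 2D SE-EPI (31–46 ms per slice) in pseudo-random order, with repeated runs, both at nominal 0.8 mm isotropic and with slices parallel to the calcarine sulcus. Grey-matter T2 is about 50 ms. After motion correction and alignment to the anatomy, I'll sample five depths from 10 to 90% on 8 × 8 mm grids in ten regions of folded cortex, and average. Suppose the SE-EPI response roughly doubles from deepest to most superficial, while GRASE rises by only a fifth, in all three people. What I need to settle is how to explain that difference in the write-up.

Let's ask what each readout does besides encoding position. GRASE's train lasts over four T2s, giving roughly 2 mm of blur along the slice direction, or less if stimulated echoes sustain the signal. Could that flatten a doubling to a fifth? Relative to the mean response, we would need to lose about 70% of the gradient. Blur mixes depths strongly where cortex lies parallel to the slices, as parts of the calcarine banks will, but elsewhere it runs largely along the layers. Averaged over ten folded patches, it should soften the gradient, but is unlikely to remove that much. Mixing with unresponsive white matter also lowers the deepest response, which opposes flattening.

Meanwhile, SE-EPI's 31–46 ms readout is comparable to or longer than T2* at 7 T. That adds gradient-echo weighting, making it sensitive to pial and draining veins, whose contribution grows toward the surface. GRASE's shorter readouts between refocusing pulses admit less of this.

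So we write that the difference most likely reflects greater large-vein contamination in SE-EPI and more microvascular weighting in GRASE, with slice blur as a secondary contributor. We can support this from the same data by checking that the difference persists where the cortical normal lies within the slice plane.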